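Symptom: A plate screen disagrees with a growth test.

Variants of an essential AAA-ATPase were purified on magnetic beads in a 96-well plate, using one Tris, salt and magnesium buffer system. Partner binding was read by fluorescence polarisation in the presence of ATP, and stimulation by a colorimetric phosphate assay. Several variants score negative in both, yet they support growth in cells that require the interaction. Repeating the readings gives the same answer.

Possible cause: Some variants behave differently after being isolated without nucleotide. Identical handling does not control for this, and ATP added shortly before reading need not reverse it. Retesting the same eluates simply reproduces their history.

Remedy: Return to cells and divide each suspension between two plates before lysis. Include wild type and the variants that passed, since defects can also be masked. Supply 1 mM ADP in every lysis, wash, elution and exchange buffer for one plate. Process the other without it, holding magnesium and other components constant.

Measure recovery with a protein dye, as ADP interferes with absorbance. Divide 1 mM by your assay dilution factor to find the carryover, then top up wells to equal ADP. Repeat binding at a common ATP concentration, and obtain basal rates, rates at saturating partner and their ratios. Use each plate's own wild type as its reference, and confirm with fresh preparations.

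Interpretation: Report both scores, and trust shared defects most. ADP is not always beneficial and may reduce yield. The evidence covers only one ATPase, so try a few wells both ways before repeating the screen.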